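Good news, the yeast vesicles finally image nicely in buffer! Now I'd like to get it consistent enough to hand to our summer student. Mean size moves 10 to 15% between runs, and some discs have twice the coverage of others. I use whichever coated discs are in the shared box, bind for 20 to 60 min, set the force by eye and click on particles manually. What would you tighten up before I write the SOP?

I'd fix the discs and binding time first, since they probably explain the coverage, then the force, which is my main suspect for the size shifts.

1. Stop using the shared box, because coatings change with age and batch. Prepare discs on the day with one recipe, since the coating can also affect which vesicles stick and how much they flatten. If yours is poly-L-lysine on mica, try 0.01% for 10 minutes on a fresh cleave, followed by three water rinses.

2. Bind for a timed 30 minutes in a humid chamber, with fixed volume, concentration, buffer and temperature. Use single-use vesicle aliquots, rinse by three gentle buffer exchanges, and never let the surface dry.

3. Specify the force as a number, since vesicles squash easily. Use one probe type, around 0.1 N/m, and calibrate sensitivity and spring constant each session. Start near 100 to 150 pN in a force-controlled mode. In tapping, fix the free amplitude and use a setpoint near 90% of it.

4. Standardize the scans, for example 3 µm at 512 pixels, in at least five preset positions, within two hours of binding. Aim for 200 particles per sample.

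5. Replace clicking with a saved analysis routine that masks particles during flattening, applies one height threshold and rejects clumps and edge particles. Report median height, which is less sensitive to tip wear than width, along with the spread and particles per square micrometre.

To see how much variation comes from picking, run your old images through that routine first. If the runs now agree, it was mostly selection. Then scan one field at low, higher and low force again to see how much height depends on force and whether it recovers.

Finally, image one reference batch on three separate days and use its scatter to set pass limits, with about 5% in size as a reasonable target. Have the student repeat that from the draft SOP alone, with pictures of good and bad scans included. Their questions will show you what's missing.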